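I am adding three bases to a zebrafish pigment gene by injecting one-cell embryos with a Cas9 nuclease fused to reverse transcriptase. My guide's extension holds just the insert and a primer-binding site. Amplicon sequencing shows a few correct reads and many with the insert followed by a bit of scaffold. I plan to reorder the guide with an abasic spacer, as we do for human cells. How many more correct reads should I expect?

Your extension has no homology arm, so the insert's second junction depends on error-prone end joining. In embryos, an abasic spacer reduces scaffold copying without detectably making those alleles exact. Expect unchanged yield, although evidence from few loci cannot exclude a modest gain.

Order a pegRNA instead, placing about 13 nt of downstream homology between scaffold and insert template. This typically gives several times more exact insertions. Sequence about ten embryos individually per guide and compare exact reads divided by all reads. Their share among edited reads can rise simply because faulty products decline.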